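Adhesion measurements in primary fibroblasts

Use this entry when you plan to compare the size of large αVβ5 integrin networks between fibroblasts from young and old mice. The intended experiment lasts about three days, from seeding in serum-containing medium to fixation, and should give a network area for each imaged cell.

1. Try fibrillar collagen I. Serum-grown C2C12 myoblasts form networks on it within three days, whereas short vitronectin cultures risk missing them.
2. Check the timing, since fibroblasts may differ. Plate each batch, without β5 overexpression, at equal density on both coatings. Score the proportion with networks at 24, 48 and 72 hours.
3. Outline interconnected αV and stonin1 signal. Measure clathrin separately, because in myoblasts it misses most network area.
4. Compare ages using one coating and time at which networks are present, so that both groups are treated alike.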